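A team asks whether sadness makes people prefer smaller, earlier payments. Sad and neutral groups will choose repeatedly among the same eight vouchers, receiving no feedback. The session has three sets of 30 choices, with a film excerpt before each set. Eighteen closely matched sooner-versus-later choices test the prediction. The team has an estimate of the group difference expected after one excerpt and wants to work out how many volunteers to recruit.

The natural first move is to put six test choices in each set and enter that estimate in a power calculation. This assumes that every excerpt renews the behavioral effect. However, reported sadness can return in full while its influence on choices wanes.

Write the differences in successive sets as D, Dλ and Dλ², with λ the fraction carried forward. Each person's score averages their test choices, so shares w₁, w₂ and w₃ yield an expected difference of D(w₁ + w₂λ + w₃λ²). Call the bracketed factor R. Standard errors fall with the square root of sample size, so preserving power takes about 1/R² times as many volunteers.

If the effect halves each time, equal shares give R = 1.75/3 ≈ 0.58, and recruitment roughly triples. Setting w₁ = 1 gives R = 1 for any λ. The team should therefore run all eighteen test choices in the first set, and power and preregister that comparison.

The true λ is poorly known. Try 0.7 too, which still nearly doubles recruitment under equal shares, and examine pilot choice differences set by set.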